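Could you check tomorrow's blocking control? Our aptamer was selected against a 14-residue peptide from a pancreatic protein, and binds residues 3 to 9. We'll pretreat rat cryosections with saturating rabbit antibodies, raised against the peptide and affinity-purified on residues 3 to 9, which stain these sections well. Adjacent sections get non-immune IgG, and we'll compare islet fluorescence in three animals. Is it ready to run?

You are using one binder to shut out another, which is informative only when their sites overlap. Antiserum against a 14-residue peptide can concentrate on one half and leave the other open to an aptamer. Specific staining then survives and gets mistaken for off-target binding, and it takes a simultaneous-binding assay and competition with soluble target to sort that out.

That requires an aptamer site outside the antibodies' reach, however. Yours were purified on the very seven residues that the aptamer binds, so an antibody sitting there should obstruct it. Run the control as written, and read it in the usual way: on-target staining should drop relative to the IgG sections.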